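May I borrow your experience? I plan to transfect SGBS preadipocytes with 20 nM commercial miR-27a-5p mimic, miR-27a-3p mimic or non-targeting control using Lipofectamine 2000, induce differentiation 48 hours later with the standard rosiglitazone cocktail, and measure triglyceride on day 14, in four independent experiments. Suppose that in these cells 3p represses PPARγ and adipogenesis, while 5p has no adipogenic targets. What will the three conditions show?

The comparison assumes that the three transfections differ only in the intended guide strand, so I would first consider the other strand of each duplex. If the 5p mimic contained native 3p as its partner, it could repress PPARγ despite 5p having no relevant targets. Commercial mimics, however, generally use an artificial complementary passenger, often modified to discourage loading. Because the natural hairpin pairs imperfectly, that complement is not the same as 3p. Substantial 3p-like activity is unlikely, although it is worth confirming the design with your supplier.

Lipofectamine stress and competition for Argonaute could also reduce differentiation, particularly if cells fail to reach confluence. Your control receives the same lipid and RNA dose, so these effects should largely cancel. Sequence-specific toxicity would not cancel, but there is no particular reason to expect much at 20 nM. Normalising triglyceride to DNA or protein will help distinguish fewer cells from less lipid per cell.

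The remaining question is whether a transient mimic can influence a measurement made 16 days later. It need not last that long. Loaded mimic generally persists for several days in slowly dividing cells, covering the early period when PPARγ and C/EBPα establish differentiation. Rosiglitazone activates the receptor that is present, so it may soften the inhibition but is unlikely to compensate fully for reduced receptor expression.

I would expect the non-targeting control to differentiate well and accumulate abundant triglyceride, the 5p mimic to look much the same, and the 3p mimic to give clearly less triglyceride with fewer lipid-filled cells. The reduction will probably be partial, since some cells escape transfection and the mimic wanes. PPARγ measured in the first few days after induction should likewise be lower only with 3p.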